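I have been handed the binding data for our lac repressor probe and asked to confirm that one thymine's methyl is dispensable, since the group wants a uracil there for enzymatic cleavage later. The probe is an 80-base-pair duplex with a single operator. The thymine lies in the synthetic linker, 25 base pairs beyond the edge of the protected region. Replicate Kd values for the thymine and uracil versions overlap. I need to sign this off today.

A Kd reflects the net energy of whichever complex forms, so equal values can conceal a loss in one place and a gain in another. That would worry me if the thymine were somewhere the protein could read it, directly or through DNA shape. Removing the methyl might then let the complex settle into another arrangement and make up the difference. I would want cytosine compared with 5-methylcytosine, plus free and bound footprints, before believing a negative.

This thymine, though, is in the linker, more than two helical turns outside the DNA that the repressor covers. There is no second operator to bring the protein over it. With no interaction there to lose, there is nothing for a rearrangement to compensate for, and extra duplexes would not change my answer.

I will do the usual calculation, RT ln[Kd(U)/Kd(T)] with RT at 0.59 kcal/mol for 25 °C, and quote it with its replicate error. My note will say that this methyl is dispensable for binding and that the uracil probe can be used.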